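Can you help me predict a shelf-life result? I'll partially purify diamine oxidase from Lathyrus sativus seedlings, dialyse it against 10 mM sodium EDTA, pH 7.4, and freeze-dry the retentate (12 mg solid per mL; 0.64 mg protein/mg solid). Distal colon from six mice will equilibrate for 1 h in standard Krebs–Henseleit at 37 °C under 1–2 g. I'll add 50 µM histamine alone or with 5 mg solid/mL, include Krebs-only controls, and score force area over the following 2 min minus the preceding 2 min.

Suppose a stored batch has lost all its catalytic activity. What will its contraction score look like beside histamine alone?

Dialysis leaves the retentate at about 10 mM EDTA, which stays in the powder on freeze-drying. Using 5 mg/mL of solid recovered at 12 mg/mL therefore puts roughly 4 mM EDTA in the bath. That exceeds the 2.5 mM calcium in Krebs–Henseleit, removing nearly all the free calcium that sustains contraction.

Your dead batch should therefore score far below histamine alone, possibly below zero as spontaneous tone falls, and will look as though it still works. A seedling antihistamine could add little to an effect that large. Dialyse into EDTA-free buffer, include a heat-inactivated preparation as a control, and track shelf life with a direct enzyme assay.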